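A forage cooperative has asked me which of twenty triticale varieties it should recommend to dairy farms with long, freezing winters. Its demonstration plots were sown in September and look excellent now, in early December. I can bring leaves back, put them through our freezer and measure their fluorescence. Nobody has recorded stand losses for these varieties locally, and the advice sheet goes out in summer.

Those handsome December leaves are tempting, but they have seen too little frost to say much about survival. I will collect near winter's end, before new growth, choosing about ten uninjured leaves per variety.

They will go into bags with ice for a dark cycle from 0 to −18 °C and back to 2 °C, at 1.5 °C per hour with four hours at the bottom. After half an hour of darkness at room temperature, I will record the fast fluorescence rise.

I want varieties with high trapping, TRo/CS = Fo(1 − Fo/Fm), and high values of the instrument's electron transport (ETo/CS) and reaction-center densities (RC/CSo and RC/CSm). Fv/Fm alone is less dependable.

Before believing the order, I will correlate variety means for each indicator with dissipation, Fo − TRo/CS. I need four negative signs, or I will return after more frost. If the indicators then fail to rise with electron transport per reaction center, I will flag possible field damage. Neither check is well validated, so my recommendations will also need whole-plant regrowth tests.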